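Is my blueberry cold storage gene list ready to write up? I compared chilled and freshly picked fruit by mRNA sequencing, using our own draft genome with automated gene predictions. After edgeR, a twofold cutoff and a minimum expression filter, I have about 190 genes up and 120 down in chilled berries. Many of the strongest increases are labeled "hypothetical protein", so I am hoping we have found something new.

First align your predicted transcripts to plant nuclear and organellar rRNAs, marking matches of around 90% identity across 100 bases. Annotations can pass off ribosomal DNA as genes, as soybean's Wm82.a2 does dozens of times. If chilled samples carried more rRNA, such models would rise together and clear all your thresholds. Count them apart in each direction, and compare the groups' rRNA read fractions. Then remove them, keeping ribosomal protein genes, and repeat normalization and testing. The evidence is narrow and may not extend to your annotation. If nothing matches, expect little effect.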